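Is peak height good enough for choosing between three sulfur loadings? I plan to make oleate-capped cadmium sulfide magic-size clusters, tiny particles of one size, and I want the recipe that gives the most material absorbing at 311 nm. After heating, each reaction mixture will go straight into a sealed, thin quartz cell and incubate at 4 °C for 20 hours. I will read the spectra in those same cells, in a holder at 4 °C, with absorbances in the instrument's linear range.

Yes, peak height will do the job.

You would need more care if you were isolating the clusters. Purifying oleate-capped CdS clusters with isopropanol and toluene sometimes produces ordinary quantum dots. Temperature also switches them between two structures, with the 311 nm form becoming the 322 nm form at about 45 °C in toluene or cyclohexane. Labs get differing results, so anyone preparing a powder should compare spectra before and after purification, storage and measurement.

Your samples, however, stay in their reaction mixture at 4 °C right through the reading. These mixtures remain free of detectable dots during that incubation, and there is no precipitation or warming between the material you care about and the spectrum you record.

Subtract the background under each 311 nm peak in the same way, and divide by the path length if the cells differ. For the same absorbing species, the corrected value is proportional to concentration. Average your replicate preparations as you normally would, and choose the sulfur loading that gives the highest value.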